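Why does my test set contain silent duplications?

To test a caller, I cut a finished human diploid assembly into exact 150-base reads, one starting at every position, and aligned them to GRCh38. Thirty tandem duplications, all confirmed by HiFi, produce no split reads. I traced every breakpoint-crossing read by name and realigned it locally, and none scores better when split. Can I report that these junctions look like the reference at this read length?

Best answer: The usual reading is that no support means no distinctive junction, and its flaw is assuming that correct reads crossed the breakpoint. With real Illumina libraries that often fails, since most unsupported duplications have distinguishable junctions that were sequenced badly.

Your reads, however, are exact copies taken from every position, and you followed each one. Nothing could have dropped out, acquired errors or gone astray unnoticed. Counting error-free junction reads would add nothing. Go ahead and report that these thirty junctions cannot be distinguished from the reference with 150-base reads.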